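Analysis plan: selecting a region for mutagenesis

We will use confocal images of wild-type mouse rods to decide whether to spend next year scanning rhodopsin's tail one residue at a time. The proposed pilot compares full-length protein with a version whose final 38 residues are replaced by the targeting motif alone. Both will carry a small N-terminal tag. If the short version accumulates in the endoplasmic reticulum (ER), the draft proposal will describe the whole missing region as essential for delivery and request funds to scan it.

The funding decision will rest on an expanded pilot. The proposed deletion removes the lysine flanking the last transmembrane helix, and in wild-type mouse rods that loss keeps tailless rhodopsin from the outer segment despite a working motif. The original comparison would therefore credit a whole region with an effect that one residue partly reverses.

1. Constructs. We will compare the bare truncation, truncation plus motif, a short native stub containing the lysine, and lysine followed by motif. All will have an N-terminal FLAG tag.

2. References. Full-length rhodopsin, an untargeted membrane protein and an ER-resident protein will define normal delivery, distribution without a signal, and retention.

3. Outcome. After subtracting background, we will divide outer segment fluorescence by total fluorescence for each rod and average within each animal.

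4. Main comparisons. Lysine plus motif against motif alone measures the lysine's contribution. Lysine plus motif against the stub measures the motif's contribution. We expect delivery to require both, with roughly a third of the protein arriving, and will count that partial delivery as rescue.

5. Independence. We will repeat the key constructs and references in rhodopsin-knockout rods. There the lysine-plus-motif protein stays mostly in the cell body, so its delivery in wild-type rods will not be described as sufficiency.

6. Larger elements. Truncated rhodopsin that keeps helix 8 leaves the ER in mouse rods without the motif. In a truncation ending just after that helix, mutating its conserved phenylalanine-arginine pair causes retention even with lysine and motif present. Rescue by the lysine therefore leaves good reason to study this helix.

We will drop retention of the motif-only construct as grounds for a whole-tail scan. The proposal will instead address the gap between lysine-plus-motif and full-length delivery, beginning with helix 8 and keeping the lysine in the scanning backbone.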